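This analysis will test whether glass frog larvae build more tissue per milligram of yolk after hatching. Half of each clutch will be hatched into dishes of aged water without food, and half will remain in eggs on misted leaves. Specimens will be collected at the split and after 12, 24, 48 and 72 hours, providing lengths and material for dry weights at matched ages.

Gut inspection will determine which samples enter the comparison. Hatchlings given no food may still swallow microbes and debris, and can have full guts and feces within two days while unhatched siblings remain full of yolk. Any mass gained this way would make yolk conversion look better in water.

Before drying, every specimen from both treatments will be photographed ventrally under a dissecting microscope, with opaque bellies opened. Yolk, foreign contents and feces will each receive a score. Only ages preceding the first sign of ingestion will support conclusions about yolk.

For those ages, efficiency will be dry tissue gained divided by dry yolk lost, calculated by clutch and treatment with gut contents excluded from both terms. Later specimens cannot be rescued by emptying their guts, since digested food may already be tissue.

Evidence for such feeding is qualitative and its effect on growth is unmeasured, so we will check whether a size gap precedes foreign material in our own series. A gap arising only afterward will be reported as possibly due to yolk use, feeding or both.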